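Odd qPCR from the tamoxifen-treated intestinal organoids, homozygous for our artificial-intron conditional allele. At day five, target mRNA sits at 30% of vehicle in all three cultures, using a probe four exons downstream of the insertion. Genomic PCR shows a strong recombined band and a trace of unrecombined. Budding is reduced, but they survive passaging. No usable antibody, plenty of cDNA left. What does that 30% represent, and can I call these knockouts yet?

Most likely the 30% is mainly recombined, stop-containing message that survived nonsense-mediated decay. True nulls often leave that much, but I wouldn't call these knockouts yet, because your probe also counts functional transcripts.

Run RT-PCR on treated, vehicle and ideally wild-type cDNA with primers one or two exons either side of the targeted exon, and sequence the bands. Splicing varies between alleles, so check for three main outcomes:

1. A product longer by the size of the remnant is the intended null. If it dominates and the stops are confirmed, you have good evidence of a knockout.
2. A normal product comes from unrecombined alleles, whose stable message is overrepresented relative to their DNA. Repeat induction with 0.5 to 1 µM 4-hydroxytamoxifen for 24 hours, or pick clones.
3. A shorter product means skipping or cryptic splicing around the stops. The cassette's donor survives Cre and can join the next exon, dropping the host exon's downstream portion. If so, qPCR across that portion's junction with the next exon should read below your 30%. A frameshift with an early stop still supports a null. If it is in frame, functional protein may remain, and you may need another insertion site or a CRISPR deletion of an essential exon.

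Regenotype over two or three passages, since a strengthening unrecombined band means escapers are taking over and could explain the survival. Include treated CreER-only organoids too, as induction itself can reduce budding.

Without an antibody, a known downstream readout or targeted mass spectrometry is your best confirmation. Until then, describe them as efficiently recombined, with 70% less mRNA.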